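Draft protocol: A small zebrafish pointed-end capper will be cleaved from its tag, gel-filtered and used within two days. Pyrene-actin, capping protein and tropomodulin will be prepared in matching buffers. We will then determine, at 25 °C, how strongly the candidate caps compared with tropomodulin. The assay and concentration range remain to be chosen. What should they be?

Comments: "How strongly" asks for a single number to describe interference with two opposing events. Stopping parts from attaching can require a very different dose from stopping them detaching.

Here, depolymerization alone could badly underrate the candidate. For unknown reasons, one family of cappers inhibits elongation at about 100- to 250-fold lower concentrations, so a protein apparently far behind tropomodulin can overtake it. Yours may differ, so measure both.

1. Incubate seeds (0.8 µM F-actin, 8 nM capping protein) with low nanomolar to micromolar candidate. Add 2 µM monomer (8% labeled) and fit initial slopes.
2. Separately, polymerize 10 µM actin (20% labeled) with 0.1 µM capping protein. Incubate with candidate, dilute well below 0.6 µM actin, and fit single exponentials.
3. Repeat both titrations with tropomodulin, normalizing to buffer controls.
4. Report the elongation midpoint as an apparent dissociation constant and the depolymerization midpoint as a half-maximal inhibitory concentration.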